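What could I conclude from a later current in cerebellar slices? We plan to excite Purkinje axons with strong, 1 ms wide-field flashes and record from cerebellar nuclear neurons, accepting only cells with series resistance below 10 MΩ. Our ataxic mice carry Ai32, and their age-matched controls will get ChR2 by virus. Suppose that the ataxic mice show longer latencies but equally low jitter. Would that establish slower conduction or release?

Best answer: Poor electrical access can blur onsets, but your tight resistance limit makes that an unlikely explanation.

Notice, though, that your groups differ in how the signal is launched, as well as in the biology. A slower launch can add a fixed interval to every trial. That moves the average and leaves the scatter alone, just as a steady biological slowing could.

Your launch is ChR2 bringing axons to threshold, which may take longer with Ai32, probably through lower expression. You could therefore blame the ataxia for a delay that came with the allele, and tidy timing wouldn't warn you.

In striatal dopamine axons, reporter expression can give later currents than a virus does, with no detectable extra jitter. For Purkinje axons that is only a suspicion, but it leaves your result undecided. Record healthy Ai32 littermates under identical light, and calculate each cell's mean latency and standard deviation from single sweeps. If the route is responsible, they should be just as late and just as consistent as the ataxic mice. Interpret only the delay that remains between mice sharing a route.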